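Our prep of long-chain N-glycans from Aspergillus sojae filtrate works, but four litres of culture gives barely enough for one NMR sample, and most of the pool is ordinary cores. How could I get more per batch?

I'd work on the culture first, since enrichment only recovers what's there.

1. Compare media and harvest days in 50 mL flasks, scoring long chains per litre against uninoculated blanks. Include early harvests, because secreted glycosidases can trim them, and richer media for more protein. Try Sabouraud, which favours longer glycans than minimal medium in A. fumigatus, probably through expression of the chain-initiating enzyme Och1. A. sojae may differ.

2. Check for losses by redigesting the leftover protein after thorough denaturation and testing your washes. Long chains can precipitate with protein in ethanol or acetone, or stay on carbon cartridges.

3. Remove cores by gel filtration on Bio-Gel P-6, pooling the early fractions. If the chains sit mainly on a few large proteins, isolate those first so you can process more filtrate with the same enzyme.

If yield stays low, pool batches and ask about a cryoprobe with a Shigemi or 3 mm tube, which needs severalfold less material. Constitutive och1 expression might also help, but could alter the structures.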